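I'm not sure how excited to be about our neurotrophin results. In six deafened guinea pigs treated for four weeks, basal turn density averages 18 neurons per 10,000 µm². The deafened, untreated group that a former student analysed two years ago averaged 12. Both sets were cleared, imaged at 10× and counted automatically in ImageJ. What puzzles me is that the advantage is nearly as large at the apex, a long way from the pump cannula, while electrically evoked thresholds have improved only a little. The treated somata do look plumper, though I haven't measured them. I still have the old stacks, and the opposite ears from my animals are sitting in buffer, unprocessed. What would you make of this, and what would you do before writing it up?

I'd be encouraged, but I wouldn't trust the 50% advantage yet. A similar gain at the apex makes me suspect a measurement difference, which could sit on top of real rescue.

My first concern is the historical comparison, since settings, canal outlines, clearing shrinkage and deafening severity may all differ. If you counted with ITCN, check which version and threshold each of you used. UC Santa Barbara's has a threshold field, while the ImageJ website's apparently lacks one and runs at 0.0, which can overcount by enough to explain your whole gap. Next is soma size. Neurotrophins enlarge neurons, and larger cells appear in more slices, while shrunken ones slip past automated detection. Widespread rescue is also plausible, as pumped neurotrophins can act beyond the base. The thresholds for evoked responses settle little, because they track neuron number only loosely.

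Start by coding old and new stacks, redrawing the outlines and rerunning them together (for ITCN, in the Santa Barbara version at threshold 0.1). Hand-count a subset and measure about 50 somata per turn per ear. If the gap disappears on rerunning, it was the analysis. If it disappears only by hand, it was detection. If it persists, count through a small volume, scoring each cell once, to remove size bias.

Then process the opposite ears identically, and soon, as tissue deteriorates in buffer. Provided deafening was bilateral, they are your best controls. Values near the recounted untreated group would support rescue, whereas values near your recounted treated ears would suggest a cohort or processing difference. If deafening was unilateral, you need new deafened controls, ideally with vehicle pumps. Build the paper on that concurrent comparison, reporting soma size separately.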